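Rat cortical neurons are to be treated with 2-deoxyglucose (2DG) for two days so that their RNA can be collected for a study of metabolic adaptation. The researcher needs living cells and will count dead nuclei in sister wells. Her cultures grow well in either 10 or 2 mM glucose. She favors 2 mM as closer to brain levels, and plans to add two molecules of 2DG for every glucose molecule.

What should she do first? She should test glucose/2DG at 10/20, 5/10 and 2/4 mM for 48 hours, comparing each dead fraction with a same-glucose control containing mannitol in place of 2DG.

Why are her healthy low-glucose cultures insufficient reassurance? They face no competitor. Adding 2DG can make a tolerable supply inadequate, so the mixture with least inhibitor may kill most, even at an identical ratio.

Which mixture should she use? She needs one without excess death. The likeliest is 10/20 mM, but that expectation comes from limited mouse hippocampal evidence, so her own counts must decide.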